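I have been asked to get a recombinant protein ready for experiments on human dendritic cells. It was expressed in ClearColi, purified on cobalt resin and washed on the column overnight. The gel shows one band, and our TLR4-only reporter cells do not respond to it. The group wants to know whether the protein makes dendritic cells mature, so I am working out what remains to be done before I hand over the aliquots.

Above all, I need to treat it with polymyxin B resin. The quiet TLR4 assay says nothing about other bacterial stimulants, probably lipoproteins, which survive long washes and could mimic maturation. The resin can strongly reduce their activity.

I will dialyze into phosphate-buffered 150 mM NaCl, pH 7.4, adjust to 1 mg/ml and hold some back. Each milligram gets 200 µl of resin, washed twice in endotoxin-free PBS, for 8 hours of mixing at room temperature. Then I will remove the beads, sterile-filter, remeasure and freeze. These conditions have little evidence behind them, so I should pilot stability and recovery.

My check needs THP-1 NF-κB reporters with added TLR4, MD2 and CD14, since cells low in CD14 may barely notice this material despite detecting synthetic lipopeptides. I will titrate treated and untreated protein at matched concentrations for 24 hours beside buffer, ultrapure LPS and lipopeptide. I want buffer-level fluorescence at our working dose. Even then, any maturation claim needs a mammalian-expressed version or an identically processed empty-vector control.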